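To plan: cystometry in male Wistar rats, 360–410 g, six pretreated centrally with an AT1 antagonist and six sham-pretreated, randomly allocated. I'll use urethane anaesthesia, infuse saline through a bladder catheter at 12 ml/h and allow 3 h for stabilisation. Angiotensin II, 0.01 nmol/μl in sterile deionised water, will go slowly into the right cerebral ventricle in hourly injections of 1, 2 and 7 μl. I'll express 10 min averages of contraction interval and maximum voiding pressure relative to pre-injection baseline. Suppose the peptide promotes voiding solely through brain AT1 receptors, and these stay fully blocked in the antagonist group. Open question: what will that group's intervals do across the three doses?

With constant saline infusion, the contraction interval reflects how much the bladder fills before the voiding reflex fires. At 0.2 ml/min, a lower volume threshold means a shorter interval. The injections deliver 0.01, 0.02 and 0.07 nmol of angiotensin II, which here can lower that threshold only through brain AT1 receptors.

Could the increasing volumes of water shorten intervals by themselves? They would have to disturb intracranial pressure or osmolality enough to shift a 10 min average. The largest is 7 μl, given slowly into roughly 300 μl of cerebrospinal fluid that is renewed at a few microlitres per minute. That is only about 2% dilution overall, with a brief, larger local effect and an hour between injections. It is too small and transient to be a likely cause of altered voiding.

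The antagonist group's intervals should therefore stay near 100% of baseline at all three doses, with ordinary scatter and no dose-related shortening. The sham-pretreated rats should show progressively shorter intervals as the dose rises.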